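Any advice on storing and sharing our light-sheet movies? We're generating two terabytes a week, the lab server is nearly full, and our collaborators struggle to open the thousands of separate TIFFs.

I'd convert the movies to chunked, losslessly compressed OME-Zarr and move them to institutional storage, keeping only active projects on the lab server. Collaborators can then open each recording as one dataset and load just the part they need. You are producing about 100 TB a year, so talk to research computing now.

1. Free some space first by moving finished experiments to an archive and deleting intermediates you can regenerate. Verify checksums before removing any source copy.
2. Convert one typical recording with bioformats2raw or a Python script. Try Blosc with Zstandard compression, which often shrinks such data about twofold, depending on noise. Confirm that pixel values, axis order, voxel size and timing survive.
3. Use chunks of a few megabytes and include downsampled levels for browsing. Zarr can itself create huge numbers of files, so use sharding if your collaborators' software supports it.
4. Keep two copies in separate locations, with one on tape or cold storage, and test a restore. RAID alone is not a backup.
5. Share through Globus for bulk transfers or S3-compatible storage for remote viewing. Have a collaborator open the trial dataset in napari or Fiji's MoBIE before you convert everything.
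6. Automate conversion and verification overnight, saving the acquisition settings and sample details with each recording.

HDF5 in BigDataViewer format is a good alternative if everyone uses Fiji and prefers to download a few large files. For smaller recordings, OME-TIFF using BigTIFF is the simplest widely readable choice. Commercial cloud storage works if your institution has nothing suitable, but price the download and retrieval fees first. Published datasets can go to the BioImage Archive.

Put a small preview movie and any extracted traces beside each dataset, since these are often all a collaborator needs. Cropping empty space at acquisition can also save as much as compression does.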